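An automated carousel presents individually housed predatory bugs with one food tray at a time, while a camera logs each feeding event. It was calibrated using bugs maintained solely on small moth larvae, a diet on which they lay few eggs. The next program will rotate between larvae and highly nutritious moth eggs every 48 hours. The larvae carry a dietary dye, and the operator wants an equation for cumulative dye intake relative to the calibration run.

A quick answer of one half would probably overstate intake about threefold, because it treats time beside a tray as time spent feeding at the calibration rate.

Let B be larvae eaten per period during calibration, and let c be dye ingested per larva. Over n periods, calibration intake is n × B × c.

Under rotation, larvae appear in a fraction f of the periods. However, B was generated by persistently underfed animals. A bug leaving the egg tray appears to have enough reserves to ignore most larvae until eggs return. Its consumption per larval period is therefore r × B, with r well below one, and its total intake is n × f × r × B × c.

Dividing by calibration intake leaves r × f, provided larvae are consumed equally completely so that c cancels. With r near 0.3 and f = 0.5, relative intake is about 0.15.

Evidence for that r is limited. Measure it over several rotations by dividing filmed larval meals per larval period by B, and expect higher values with longer gaps or more similar foods.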